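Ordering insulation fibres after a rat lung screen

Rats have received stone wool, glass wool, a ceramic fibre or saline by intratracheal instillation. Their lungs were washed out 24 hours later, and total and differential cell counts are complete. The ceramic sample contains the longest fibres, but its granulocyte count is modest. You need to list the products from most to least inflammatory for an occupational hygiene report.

Possible fault: The ceramic fibre may belong higher on the list. Washing samples only loose cells in airspaces that fluid can enter. Long mineral fibres can leave regions congested and thickened, which may hold cells back enough to reverse a ranking.

Check: Dose additional rats identically, including saline, short-fibre and long-fibre controls. At 24 hours, instil their unwashed lungs with 10% formalin. Stain 4 μm sections with haematoxylin and eosin, sampling every lobe because lesions are patchy. Score coded slides for infiltrates, early granulomas and interstitial thickening on a scale fixed beforehand.

Action: Keep the order wherever scores and counts agree. If the ceramic fibre produces severe lesions, its count is probably an underestimate, so report it as tied or unresolved and show both results. Describe a product as weakly inflammatory only if both are low. Distrust the whole lavage order if the long-fibre control responds only in tissue.

Limits: Evidence for this bias is sparse and comes from mice, and its cause is untested. Let your own sections show whether it affects these rats, and apply no correction factor.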